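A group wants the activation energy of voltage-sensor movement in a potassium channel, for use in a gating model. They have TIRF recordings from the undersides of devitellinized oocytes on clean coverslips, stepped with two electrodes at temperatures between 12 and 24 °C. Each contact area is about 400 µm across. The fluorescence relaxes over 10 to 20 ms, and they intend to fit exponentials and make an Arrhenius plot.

An Arrhenius slope describes the protein only if the protein limits the rate, so first consider how voltage reaches the observed membrane.

Treat the contact as a disc of radius a above a saline film of height h and resistivity ρ. Current travels in from the rim through a sheet resistance ρ/h and charges a capacitance C per area. Conservation of charge makes the film's potential u obey ∂u/∂t = [h/(ρC)]∇²u, with u = 0 at the rim. The slowest mode decays with

τ ≈ ρCa²/(6h).

Taking 0.8 Ω·m, 0.01 F/m², a = 200 µm and an illustrative 5 nm gap gives about 10 ms, and membrane folds lengthen this. The planned plot could therefore largely reflect how saline conductivity varies with temperature.

Raising h to 50 nm gives about 1 ms while staying inside the roughly 100 nm excitation depth. Albumin contributes only a few nanometres, so preventing adhesion is insufficient. The membrane must rest on a water-rich, conductive polymer, and large polyethylenimine (PEI) serves even though it is cationic.

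1. Clean coverslips in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. This demands training, a hood and protective equipment. Exclude organics and never seal it.
2. Rinse and store them in water. Dry one with nitrogen when needed and mount a cured silicone chamber.
3. Apply 750 kDa PEI at about 8.6 mg/mL in pH 7.4 recording saline for 30 minutes.
4. Wash well with saline, leave the chamber filled and add the peeled oocyte.
5. At each temperature, measure underside charging with di-8-ANEPPS, including bare-glass controls. Require it to be several times faster than the sensor, reducing the contact if needed.
6. Record again, checking fast rates by cut-open fluorimetry, because neither the real gap nor submillisecond clamping is established.
7. At a fixed voltage where forward movement dominates, plot ln k against 1/T, with k the fitted rate and T in kelvin. Multiply the slope by −R to obtain the apparent activation energy.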